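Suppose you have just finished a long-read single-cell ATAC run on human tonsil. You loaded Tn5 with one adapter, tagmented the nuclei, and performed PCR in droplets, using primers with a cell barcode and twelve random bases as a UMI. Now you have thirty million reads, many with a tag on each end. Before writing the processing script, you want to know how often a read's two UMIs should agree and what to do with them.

The tempting answer is four to the minus twelve, or one in seventeen million. In fact, you should expect most to agree, perhaps four in five.

Picture one strand. With a single adapter, its ends are complementary and can pair into a temporary hairpin. An untagged 3′ end can then extend across that strand's own barcode and UMI, without duplicating the insert. Different UMIs appear when a second primer does the tagging. So agreement is normal, and rejecting it could cost you half your usable reads.

First, extract both tags and reverse-complement one. Correct the cell barcodes against each other, setting aside irreconcilable pairs as possible chimeras.

Second, plot the edit distance between each read's UMIs. Look for a tall peak at zero with a shoulder, and a low hump around seven or eight.

Third, allow for errors. True copies of length L agree exactly with probability about (1−e)^(2L), where e is the per-base error rate. For twelve bases at two percent, that is only 62 percent. Shuffle UMIs among reads within each cell, and choose a cutoff between the peaks that few shuffled pairs pass.

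Fourth, keep matched, unmatched and single-barcode reads, but let UMIs correct each other only in matched reads.

Fifth, deduplicate by cell barcode and insertion coordinates. Repeated priming could put several UMIs on one original fragment, so count UMIs among duplicates before trusting them.

Now check your work. Matching should far exceed the shuffled background, and the hump should resemble that background. Matched reads should have diverse UMIs and align once. An insert followed by its reverse complement is a separate artifact. If matches are scarce, inspect orientation and extraction first.

The hairpin is inferred from read structure, and the proportion rests on mammalian cells and one platform. Primer concentration, fragment length and cycling may shift it, so measure yours. Don't expect this behavior with two different adapters or independently ligated UMIs.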